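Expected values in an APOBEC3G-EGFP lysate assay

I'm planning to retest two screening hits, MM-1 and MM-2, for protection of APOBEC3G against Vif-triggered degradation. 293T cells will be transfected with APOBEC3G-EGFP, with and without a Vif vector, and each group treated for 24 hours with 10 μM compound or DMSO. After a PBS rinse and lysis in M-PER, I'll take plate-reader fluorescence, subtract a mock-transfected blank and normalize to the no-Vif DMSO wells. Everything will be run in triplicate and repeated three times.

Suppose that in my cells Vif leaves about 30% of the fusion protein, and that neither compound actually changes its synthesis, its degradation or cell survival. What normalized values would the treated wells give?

The normalized value is the fluorescence of a treated well minus the mock blank, divided by the similarly corrected no-Vif DMSO signal. Since neither compound changes synthesis, degradation or survival, treated wells contain the same amount of fusion protein as their DMSO counterparts. Any departure must therefore come from the measurement.

The main unmatched factor is the compound itself, which is absent from both the reference wells and an untreated blank. Any fluorescence it contributes would survive subtraction and add roughly the same amount with and without Vif. An addition equal to 20% of the reference signal would give 0.5 and 1.2, which could resemble partial rescue. However, the medium is removed and the cells rinsed before lysis, leaving roughly 1% or less of the free compound, plus whatever the cells retain. That could still matter for a bright green fluorophore that accumulates in cells, but most screening compounds emit negligibly under EGFP excitation. A fluorescence screen can enrich for exceptions, yet nothing given identifies either hit as one.

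Quenching would also escape the blank correction, but it is less plausible. Even the full 10 μM, with a substantial extinction coefficient of 10,000 per molar per centimetre and a 3 mm path, would give an absorbance of only about 0.03, and the rinsed lysate should contain much less. Lysis buffer and DMSO exposure are matched across wells.

The expected values for both MM-1 and MM-2 are therefore about 0.30 with Vif and 1.0 without Vif, the same as with DMSO. The planned no-Vif treated wells already provide a useful check, since compound fluorescence would raise them too. If both groups unexpectedly rose by a similar amount, lysate from compound-treated mock cells would identify the background to subtract.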